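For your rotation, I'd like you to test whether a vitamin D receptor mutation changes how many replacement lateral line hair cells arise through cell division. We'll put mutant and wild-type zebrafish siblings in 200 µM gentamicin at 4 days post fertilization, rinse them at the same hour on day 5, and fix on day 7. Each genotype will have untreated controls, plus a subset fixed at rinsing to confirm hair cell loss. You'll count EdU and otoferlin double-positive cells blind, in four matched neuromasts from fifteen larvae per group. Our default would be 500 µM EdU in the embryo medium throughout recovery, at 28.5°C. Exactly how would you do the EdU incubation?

I need EdU to be present whenever a precursor of a day 7 hair cell is in S phase, so I should work out when that begins. At 200 µM, gentamicin kills many hair cells within the first few hours, although others die later. Supporting cells respond to that loss without waiting for the rinse, and after acute damage their DNA synthesis peaks at roughly 12 to 24 hours. Our exposure lasts 24 hours, while S phase takes only several. A substantial part of the first wave could therefore finish replicating before the default labeling starts.

Would those cells still be there to count? A precursor typically divides once to make two hair cells, so it gets no later chance to take up EdU. Its daughters need hours to develop the mechanotransduction that admits gentamicin, so many should survive to the rinse. On day 7 they would be otoferlin positive and EdU negative, as though they had arisen without division. Worse, a mutant that merely divided later would appear to make more hair cells by division.

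Starting earlier also labels an extra day of normal growth, but that should be modest beside the replacement of most of a neuromast, and the untreated controls measure it for each genotype. Depletion is negligible, since each milliliter holds 500 nmol of EdU, far more than a few larvae can incorporate. Three days of exposure could slow division somewhat, but both genotypes share that cost, and it worries me less than missing the early wave.

I would start 500 µM EdU together with the gentamicin on day 4, rinse on day 5 straight into fresh 500 µM EdU in embryo medium, and keep the larvae in it at 28.5°C until fixation on day 7. The untreated controls would get the same EdU schedule and solvent concentration.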